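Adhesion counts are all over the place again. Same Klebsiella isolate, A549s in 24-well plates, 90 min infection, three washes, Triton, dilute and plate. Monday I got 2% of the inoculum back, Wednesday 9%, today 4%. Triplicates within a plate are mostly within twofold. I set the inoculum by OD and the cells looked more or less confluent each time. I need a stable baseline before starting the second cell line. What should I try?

My first suspect is the state of the inoculum, followed by washing. Your variation is mainly between days, and matching OD doesn't match viable count, capsule or fimbrial expression. I'd tighten things in this order.

1. Standardize the culture. Use a fresh streak from frozen stock, dilute a timed overnight 1:100, and harvest at OD600 0.4 to 0.6, keeping medium, volume and shaking fixed. Watch for mixed mucoid and nonmucoid colonies, since capsule loss can raise adhesion considerably.

2. Plate the actual inoculum every time and use that as your denominator. Keep the MOI fixed, say at 10. Klebsiella can double two or three times in 90 minutes, so also count total bacteria in an unwashed well at the end, including its medium.

3. Fix the washes. Use three 1 mL washes of warm PBS with calcium and magnesium, pipetted down the wall and removed completely. Check the monolayer afterwards, and include cell-free wells to reveal binding to plastic.

4. Seed by count. About 200,000 cells per well should be confluent in 24 to 48 hours. Pick one interval, stay within a narrow passage range, and count a spare well on the day.

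5. Make recovery consistent. Use 0.1% Triton for ten minutes, pipette and vortex thoroughly to break up clumps, and plate promptly.

To find the source quickly, grow three independent cultures and test each in triplicate on two plates seeded together but washed separately. Differences between cultures point to the inoculum, and differences between plates point to handling. If everything agrees, suspect the cells or another change between days.

If it still wanders, spin the bacteria on at about 200 g for five minutes and shorten the infection to 30 minutes to limit growth. I'd move on once three runs agree within about twofold. Some daily drift is normal, so run A549s alongside the second line with the same inoculum every time, and compare them within each day.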